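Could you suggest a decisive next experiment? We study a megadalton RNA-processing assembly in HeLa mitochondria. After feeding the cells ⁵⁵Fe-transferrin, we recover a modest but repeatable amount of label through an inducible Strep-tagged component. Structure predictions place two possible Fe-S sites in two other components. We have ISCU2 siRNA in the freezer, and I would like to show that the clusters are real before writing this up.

Make the two predicted cluster-binding components your knockdown targets. Losing ISCU2 makes cells act iron-starved and pile iron into mitochondria, probably as aggregates that follow the resin. Your counts could climb even as real clusters disappear, and subtracting a matched control is not a validated fix.

1. Keep your bait, and measure background with an unrelated Strep-tagged mitochondrial protein.
2. Transfect siRNAs against both components together on days zero and three, alongside non-targeting controls. Label from day three, induce on day four, and harvest on day six.
3. Proceed only if lysate ⁵⁵Fe per milligram of protein is similar throughout.
4. Divide resin counts by input protein. Specific signal should drop toward background. Blot for bait and partners, since the assembly may fall apart.
5. Compare RNAi-resistant wild-type and cysteine-substituted versions for function and assembly. A mutant's failure counts only if it is expressed and the wild type rescues.

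Cluster type will still need spectroscopy or a structure. Support for this approach is limited and varies between labs, so pilot your ISCU2 siRNA, counting lysate and control resin.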